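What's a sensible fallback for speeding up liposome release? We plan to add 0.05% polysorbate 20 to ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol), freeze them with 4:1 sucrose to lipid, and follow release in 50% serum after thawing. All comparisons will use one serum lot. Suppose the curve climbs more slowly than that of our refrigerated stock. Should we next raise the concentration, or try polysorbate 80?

Best answer. Serum variability is what people usually blame, but a single lot rules out differences between lots. Notice that both your fallbacks adjust an ingredient while keeping a processing step that the comparison sample never undergoes. If that step has made the cargo less available, more additive can lift the start of a curve without restoring its slope.

In your case the step is freezing, which crystallises ciprofloxacin inside the vesicles and lowers the dissolved concentration driving release. You could spend weeks raising the free fraction and mistake it for progress on the rate.

If you freeze in liquid nitrogen, going from 0.05% to 0.1% polysorbate 20 takes the burst from about 10% to 15–20%, while the remainder still releases at roughly half the unfrozen rate. Brij 30 also freezes acceptably and mainly affects the burst. Polysorbate 80 is a worse bet, because it agglomerates these liposomes on freezing even with sucrose. Nobody knows why such close relatives differ.

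So try dropping the freeze. Add 0.2–0.4% polysorbate 20 to refrigerated stock under hypotonic conditions, measure free drug at time zero, and compare later release as a percentage of what was still encapsulated then.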